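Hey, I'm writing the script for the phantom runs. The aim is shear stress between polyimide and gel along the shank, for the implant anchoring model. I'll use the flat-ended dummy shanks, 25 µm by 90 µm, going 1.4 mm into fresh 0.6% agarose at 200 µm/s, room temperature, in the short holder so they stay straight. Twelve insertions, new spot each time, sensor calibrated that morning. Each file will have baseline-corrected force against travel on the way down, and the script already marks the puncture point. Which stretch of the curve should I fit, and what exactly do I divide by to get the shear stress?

Where does the measured force come from? Before puncture, it mostly goes into dimpling the gel. After puncture, it splits between cutting at the tip and drag on the walls. If the tip force is steady, the slope against depth gives drag per unit length. Dividing by the perimeter gives stress. Buckling and sensor error look small, given the holder and calibration.

But does the wall really press against gel on the way down? The flat end opens a crack and pushes material aside. The gel is over 99% water, and some of that can lubricate the track. So contact may be partial, and I would get an average sliding stress over the nominal area.

Is that what an anchoring model needs? Probably not directly. An anchored implant starts at rest, after the gel has relaxed around it. The downstroke never samples that state.

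Can I at least trust the tip force to stay steady? Not safely. A blunt tip can load the gel, break through and load it again. It can also push a compacted plug ahead of it. Either can add slope that looks like friction, though results on this are mixed across labs. The whole wall area is only 0.322 square millimetres, so each 100 Pa contributes just 32 µN. Modest changes at the tip could rival that, and the downward trace alone can't separate them. On withdrawal, the tip stops cutting and compressing.

So I would add a fixed rest and a recorded withdrawal. I'm fairly sure that is the better measurement, though I can't predict the size of the difference. Fit the steady sliding stretch after the pullout peak, against remaining embedded length, stopping short of the surface. Divide the slope's magnitude by the full perimeter, 230 µm. A slope in N/m divided by 0.000230 m gives pascals. For the anchoring limit, divide peak tensile force by perimeter times actual embedded depth.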